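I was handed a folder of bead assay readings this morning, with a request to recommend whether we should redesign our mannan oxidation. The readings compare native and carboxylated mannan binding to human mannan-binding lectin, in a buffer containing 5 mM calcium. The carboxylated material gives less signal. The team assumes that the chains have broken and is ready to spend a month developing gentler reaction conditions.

Before blaming the chemistry, I need to know how much loss is reversible. I'm tempted to call 5 mM plenty, but it can shortchange carboxylated mannan even in huge excess.

I'll titrate both materials at 5, 30 and 100 mM calcium, keeping each level through detection. Then I'll track the oxidized-to-native concentration ratio at matching unsaturated, blank-corrected signal, adding levels until it settles. Higher calcium may close some of the gap, probably not all. Only the remainder could justify a redesign, and I'll check molar mass before calling it chain breakage.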